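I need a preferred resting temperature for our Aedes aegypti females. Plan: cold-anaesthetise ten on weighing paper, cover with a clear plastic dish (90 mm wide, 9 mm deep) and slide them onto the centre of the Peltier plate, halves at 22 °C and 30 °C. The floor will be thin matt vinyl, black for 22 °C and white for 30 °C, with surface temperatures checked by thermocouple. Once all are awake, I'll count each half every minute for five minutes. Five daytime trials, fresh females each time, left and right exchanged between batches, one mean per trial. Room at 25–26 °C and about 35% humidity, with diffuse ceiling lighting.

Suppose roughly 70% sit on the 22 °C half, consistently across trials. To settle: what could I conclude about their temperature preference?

I couldn't conclude anything firm about temperature preference. The result would show that females favour a black 22 °C floor over a white 30 °C floor, and colour alone could account for that.

Is there a reason to choose one half apart from its temperature? Here there is a strong one. Aedes aegypti is visually active by day and readily settles on dark surfaces. Under ceiling lights, in a dish only 9 mm deep, the floor fills much of each female's view. Black is always paired with 22 °C, so this bias pushes in exactly the observed direction and could easily produce a 70:30 split. It could even hide a mild preference for warmth.

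Exchanging left and right deals with asymmetries in the room, but colour moves with temperature. The thermocouple confirms only that the surfaces are at their set points. Agreement across five trials doesn't help either, since every trial carries the same bias.

Revised plan: cover both halves with the same matt vinyl in one colour, recheck the surface temperatures, and keep exchanging the warm and cool sides. Add trials with both halves at 26 °C, which should give about 50:50. If 70% still choose the cool half, I can report a preference for 22 °C over 30 °C at this humidity. Naming a single preferred resting temperature will then take several more pairings or a gradient, again on a uniform floor.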